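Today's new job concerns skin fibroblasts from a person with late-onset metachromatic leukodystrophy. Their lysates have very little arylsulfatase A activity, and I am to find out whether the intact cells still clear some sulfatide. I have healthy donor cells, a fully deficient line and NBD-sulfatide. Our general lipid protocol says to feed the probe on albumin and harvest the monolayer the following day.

Cells export most of the fluorescent material they make from NBD-sulfatide. If I harvest just the monolayer, I could mistake slow clearance for none, so my main sample will be the chase medium.

I also want plenty of substrate inside. Like DNA, sulfatide is an anion and can ride on a cationic transfection reagent. My mix for one subconfluent 35 mm dish will be 5 nmol of probe dissolved in 1.5 µL methanol, plus 1.5 µL FuGENE HD. In astrocytoma cells albumin delivers only about a quarter to a third as much. The gain in fibroblasts is unknown, so I'll first try both carriers, checking survival and probe per milligram of protein.

I'll label at 37 °C for 6 hours, rinse, and leave the cells in fresh medium lacking phenol red for 18 hours. That medium goes through conditioned C18, followed by a 4 mM hydrochloric acid wash and elution with chloroform/methanol (1:1). After drying and thin-layer separation, I'll compare galactosylceramide and fatty acid with both controls, since fatty acid alone would not prove residual activity.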